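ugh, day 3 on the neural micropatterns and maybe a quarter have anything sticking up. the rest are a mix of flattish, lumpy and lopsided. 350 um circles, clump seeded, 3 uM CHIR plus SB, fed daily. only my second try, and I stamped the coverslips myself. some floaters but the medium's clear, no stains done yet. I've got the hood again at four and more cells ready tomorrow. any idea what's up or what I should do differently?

My best bet is uneven starting coverage from the clumps. Very sparse circles stay flat, big clumps give lumpy or lopsided ones, and circles already full at induction tend to dome instead of protruding. A quarter rising suggests the medium basically works, and some floaters are normal.

Before four, look at about 30 circles and check these in order:

- Good and bad colonies mixed together suggest seeding. Tomorrow, break the clumps down to roughly 5 to 10 cells, let big ones settle out, and rinse gently once attached. Induce when most circles are at least half covered but still show bare matrix. If they're already full, reseed with fewer cells.
- Bad patches or repeated crescent shapes suggest stamping. Use a clean stamp, remove excess coating, and press lightly without sliding. A test print with fluorescent protein will show any gaps.
- Round colonies that stay flat despite the right starting coverage suggest slow or weak induction. Use fresh CHIR and compare 2, 3 and 4 µM, with SB at 10 µM.

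At four, stamp tomorrow's coverslips, fix one current coverslip for SOX2/T, and feed the rest for another day, as some may catch up. SOX2 centers with T around them would mean you can leave the medium alone, but won't rule out crowding, since domes usually stain that way too.

The best coverage isn't pinned down, so try roughly 50, 70 and 90%. Photograph tomorrow's batch just before induction so you can see whether coverage predicts rising. If clumps stay patchy, seed single cells with 10 µM Y-27632, recalibrate the density, and wash the inhibitor out before inducing.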